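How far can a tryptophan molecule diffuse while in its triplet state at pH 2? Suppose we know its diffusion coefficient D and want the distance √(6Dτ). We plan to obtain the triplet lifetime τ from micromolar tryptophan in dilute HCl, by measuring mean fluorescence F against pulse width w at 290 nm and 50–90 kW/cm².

Most people would start with constant brightness B and triplet fraction T(t), giving

F(w) = (B/w) ∫₀ʷ [1 − T(t)] dt.

As T grows, this can only fall. Yet in unbuffered acid, F rises over 0.5–10 µs, probably because excitation-induced proton transfer increases brightness. B then belongs inside the integral:

F(w) = (1/w) ∫₀ʷ B(t)[1 − T(t)] dt.

Growing B could mask growing T, distorting τ and the distance. Modeling the proton exchange requires already knowing the triplet rates. Therefore, add 40 mM HEPES to make the rise negligible, reset the pH to 2, and then fit τ.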